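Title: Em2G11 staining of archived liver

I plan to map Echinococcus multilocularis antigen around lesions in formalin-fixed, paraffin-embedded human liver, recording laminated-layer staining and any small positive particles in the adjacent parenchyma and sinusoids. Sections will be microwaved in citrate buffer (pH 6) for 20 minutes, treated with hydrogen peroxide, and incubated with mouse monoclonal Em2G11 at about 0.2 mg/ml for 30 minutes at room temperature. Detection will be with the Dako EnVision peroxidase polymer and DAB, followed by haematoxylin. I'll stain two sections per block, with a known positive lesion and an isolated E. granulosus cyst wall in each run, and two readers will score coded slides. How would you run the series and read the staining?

I'll start with what processing does to the target. Formalin crosslinks proteins, and xylene and alcohol remove lipids, but Em2 is a robust, carbohydrate-rich antigen that should survive these, as well as citrate and peroxide. Microwaving can loosen necrotic tissue and laminated layer, so I'd use charged slides and keep them submerged.

Could the liver make its own colour? Red cells and granulocytes can oxidise DAB, and they occupy the very sinusoids I want to examine. However, fixation, heating and peroxide should remove nearly all that activity. Heat retrieval can expose hepatic biotin, but EnVision contains no avidin to bind it. To mimic shed antigen, residual activity or sticky polymer would have to produce crisp particles concentrated around lesions, whereas I'd expect at most faint haze or recognisable blood cells. The antibody concentration is fairly high, and an isolated cyst wall says little about liver background, so I'd include uninfected liver and an adjacent section with matched irrelevant mouse immunoglobulin.

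Then there is colour that needs no reagent at all. Lipofuscin, bile, haemosiderin and formalin pigment can look brown against haematoxylin. They might confuse an occasional granule, but they would also appear on the adjacent control and wouldn't explain a pattern seen only with Em2G11. A light counterstain will keep the smallest deposits visible.

I'd run the series as planned, with those negative sections and a fixed DAB time. I expect strong laminated-layer staining, an unstained E. granulosus wall, and small positive particles in the necrosis and, in some blocks, the nearby parenchyma and sinusoids. I'd score laminated layer and particles separately, recording compartment and distance from the lesion. Discrete DAB deposits without a counterpart pattern in the control can be read as shed E. multilocularis antigen, although they do not demonstrate living parasite at that site.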